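A control DNA strand is meant to show how immune cells respond when their receptors are left unblocked. The strand conventionally paired with the blocker IRS661 is not so innocent. It can stimulate mouse cells at one dose and inhibit them at a higher one, where it makes the blocker's effect look too small.

A nature video serves a similar purpose in research on feelings of detachment. Yet watching one alone in dim light increases detachment, possibly through passive immersion, and the experimental induction seems weaker by comparison. Though their mechanisms differ, the video and the high-dose strand both move the baseline towards the treated result.

**Worked case**

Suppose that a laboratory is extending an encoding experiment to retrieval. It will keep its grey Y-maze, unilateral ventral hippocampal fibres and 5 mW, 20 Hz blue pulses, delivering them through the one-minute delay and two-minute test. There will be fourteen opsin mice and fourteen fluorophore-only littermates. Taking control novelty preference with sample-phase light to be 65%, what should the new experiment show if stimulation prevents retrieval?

The control procedure has been moved to a new condition, with its harmlessness taken on trust. Any influence it gains there in the treatment's direction will be deducted from the measured effect. Like the video, the light is an experience in its own right, and as with the strand, its influence depends on how it is given. Here the relevant variable is timing. Both groups may finish near 50%, inviting the false conclusion that stimulation leaves retrieval alone.

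The size of this loss cannot be deduced from the analogies. It is a particular finding, on limited evidence, that delay-plus-test light can abolish preference in opsin-free mice while sample-phase light preserves it. Flashes during scoring probably divert exploration.

The laboratory should therefore plan for controls at 50–55%. Unlike a strand or a video, the light cannot simply be swapped out, because the controls must match the stimulated mice. It can be shielded at the connector and implant, although the benefit is unproven. Pilot tethered, opsin-free mice unlit and under each schedule, and run the retrieval experiment only if delay-plus-test preference is clearly above chance.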